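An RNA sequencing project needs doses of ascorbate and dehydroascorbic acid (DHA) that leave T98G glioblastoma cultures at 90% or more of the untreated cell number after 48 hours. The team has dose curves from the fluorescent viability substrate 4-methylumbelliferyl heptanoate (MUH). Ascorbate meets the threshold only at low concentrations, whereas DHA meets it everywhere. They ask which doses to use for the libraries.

An MUH signal is the product of cell number and esterase activity per cell. Relative cell number consequently equals relative fluorescence divided by r, the ratio of treated to untreated activity per cell. A reading of 100% meets the threshold only if 1/r ≥ 0.9, meaning that r is at most about 1.1.

Fluorescence alone cannot supply r, and its value under ascorbate says nothing about DHA. With DHA, apparently unaffected glioblastoma cultures can lack as much as half their expected protein. The libraries could then capture growth inhibition at a supposedly neutral dose. The evidence is narrow and the mechanism unproven, so run a pilot.

At 48 hours, read MUH across both series. Wash the same wells, fix in cold 10% trichloroacetic acid for 30 minutes, and stain protein with sulforhodamine B. Rinse away free dye, dissolve the remainder in 10 mM Tris base, and record A520 − A620. Subtract blanks, divide by untreated values, and count sister wells.

Sequence the highest dose of each compound that keeps both protein and counts at 90% of control or above.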